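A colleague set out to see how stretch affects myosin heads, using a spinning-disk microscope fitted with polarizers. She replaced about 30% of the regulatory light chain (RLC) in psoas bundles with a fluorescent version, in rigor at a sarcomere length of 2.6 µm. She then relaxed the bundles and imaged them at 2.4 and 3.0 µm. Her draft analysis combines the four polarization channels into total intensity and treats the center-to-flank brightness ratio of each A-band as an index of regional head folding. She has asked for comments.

The ratio cannot be read as folding, because the center probably received more label. Subunits introduced in rigor tend to incorporate outside filament overlap, so RLC favors the proximal P-zone and troponin C favors the I-band. Strain might loosen RLC on attached heads, but access through the lattice appears to count for more. The existing images can be reanalyzed as follows.

1. Predict labeling from the length during exchange. Half of 2.6 µm, less a 1.1 µm thin filament, puts the overlap boundary 0.2 µm from the M-line. Use that labeling boundary for both imaging lengths, since bound probes stay with their heads when the filaments slide.

2. Measure this microscope's point spread function (PSF) with beads. If it is around 470 nm wide, the two P-zones can appear as one central peak.

3. Fit total intensity with separate P-, C- and D-zone densities, ρ, convolved with the PSF. Begin with 10% nonspecific binding. Fit a uniform model too, because blur also darkens the ends. The bias has not appeared consistently across laboratories, and its size must be established in these bundles.

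4. Return to the four separate channels and obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the angle between probe and filament axis. This quantity is normalized for intensity and should replace the brightness index.

5. At each imaging length, fit zonal values with observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution. This accounts for bright zones contributing more to their neighbors.

6. Refit with uniform ρ to confirm that P2 changes little. Check that sarcomere averages agree with whole-fiber measurements and that a relaxed troponin C control has flat P2.

Exchanging another bundle at a longer length would probe the accessibility explanation. The bright center should broaden, although that prediction has yet to be tested.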